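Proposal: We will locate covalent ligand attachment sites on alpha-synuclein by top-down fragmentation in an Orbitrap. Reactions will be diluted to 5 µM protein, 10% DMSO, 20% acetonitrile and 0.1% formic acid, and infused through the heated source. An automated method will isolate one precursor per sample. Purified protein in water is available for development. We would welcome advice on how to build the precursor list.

Review: The method commits to one peak in advance, and the development material lacks a solvent present in the reactions. Changing what is sprayed can change which peak carries the signal, leaving a preset selection on the weak edge of the distribution.

If DMSO lowers the charge here, a list built without it will isolate scarce ions. Poor fragment coverage might then be blamed on the ligands.

Low volatility does not guarantee that DMSO supercharges. At roughly 5–15% it can lower the charge of small, already acid-unfolded proteins, by two or three near 15%, perhaps by compacting them. Findings vary between laboratories, and this protein, solvent and instrument need their own test.

Please add a full scan of the protein in the exact infusion mixture, including 10% DMSO, at the final source settings. Compare it with a DMSO-free scan, and choose a strong charge state from the DMSO spectrum, confirming it on one modified sample. Calculate each precursor as M/z + 1.007, with M the average mass of the protein plus its attached ligand.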